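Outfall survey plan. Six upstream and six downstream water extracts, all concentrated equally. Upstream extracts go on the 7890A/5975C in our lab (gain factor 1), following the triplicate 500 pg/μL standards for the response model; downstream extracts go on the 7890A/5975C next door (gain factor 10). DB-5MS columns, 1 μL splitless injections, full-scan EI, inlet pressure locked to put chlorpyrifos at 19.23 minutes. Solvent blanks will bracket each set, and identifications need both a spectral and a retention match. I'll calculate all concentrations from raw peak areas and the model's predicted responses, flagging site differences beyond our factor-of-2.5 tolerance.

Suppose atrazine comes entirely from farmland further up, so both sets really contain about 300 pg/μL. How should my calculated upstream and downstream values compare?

Let's imagine we end up blaming the outfall for atrazine, with clean blanks and perfect identifications. What could have slipped through? Blanks test contamination, retention locking fixes timing, and spectral matching compares relative ion abundances. None checks the area produced per picogram, and our standards ran only on the upstream instrument.

Two instruments of the same model can differ through source cleanliness, tuning and inlet condition, perhaps by tens of percent to twofold as a rough estimate. That alone might fit within our factor of 2.5. The gain setting is much larger, because signal scales approximately in proportion to gain factor. We would be dividing areas recorded at gain 10 by a response calibrated at gain 1, with no internal standard to cancel the difference. Any model error for atrazine affects both sets equally, but the gain error falls entirely downstream.

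So we should calculate about 300 pg/μL upstream, subject to model error, and roughly 3,000 pg/μL downstream, assuming no detector saturation. That tenfold difference would falsely flag the outfall. We should run both sets interleaved on the calibrated instrument at gain 1, or match the gains and calibrate next door separately, ideally adding deuterated atrazine to every extract and standard.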